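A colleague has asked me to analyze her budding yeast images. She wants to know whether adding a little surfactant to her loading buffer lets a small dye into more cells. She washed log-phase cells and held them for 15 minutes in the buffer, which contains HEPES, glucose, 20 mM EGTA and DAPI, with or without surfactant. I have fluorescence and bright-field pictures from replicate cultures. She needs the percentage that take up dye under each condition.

The natural first move is to count DAPI-positive cells and compare the two conditions. Before doing so, I should consider whether breached cells could be staying dark.

That is a concern when yeast are stressed with calcium available. Repair then seems to shut most wounds before much dye gets through, and uptake can understate wounding severalfold. In that setting I would ask for extra samples with a chelator.

Her buffer already contains 20 mM EGTA, however, so there is next to no free external calcium to support that repair. Her control has the same buffer, which shows me what EGTA does alone. Bud scar staining would matter for Annexin V patches, but I am scoring dye inside cells. The straightforward count will do.

I'll outline cells in bright field, apply one nuclear fluorescence threshold throughout, and note visibly lysed cells separately. For each sample I'll work out 100 × (DAPI-positive intact cells) / (all cells scored), then compare surfactant with control within each culture. I'll label the result as uptake in her loading buffer, since it need not match wounding in growth medium.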